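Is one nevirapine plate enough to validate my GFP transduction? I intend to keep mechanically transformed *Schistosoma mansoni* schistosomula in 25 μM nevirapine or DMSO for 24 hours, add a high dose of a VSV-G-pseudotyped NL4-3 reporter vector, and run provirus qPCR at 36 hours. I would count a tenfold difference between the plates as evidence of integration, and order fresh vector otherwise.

Replace the nevirapine plate with a heated-vector plate, and sequence integration junctions. Nevirapine does not measurably lower provirus signal in these intact larvae, although sequencing shows integration in drug-free ones. Your rule could have you throwing away good vector.

Split DNase-treated stock into equal doses and keep one at 65°C for two hours. At 36 hours, its early and late cDNA should be close to background. If they aren't, suspect plasmid carryover or unintegrated DNA first.

Heat may also block entry, so you still need a physical link to the genome. Preamplify between vector and abundant retrotransposons with two independent anchor sets, run vector qPCR, and divide by copies in equally diluted, unamplified DNA. Active vector should win clearly.

For sequencing, demand the vector end plus at least 30 uniquely mapped host bases at mapping quality 30, discard duplicates, and merge sites within 250 bases. Roughly a tenth should show integrase's signature, with the long terminal repeat's final CA touching host DNA.

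List those separately, and accept the transduction when they accompany a heat-sensitive signal.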